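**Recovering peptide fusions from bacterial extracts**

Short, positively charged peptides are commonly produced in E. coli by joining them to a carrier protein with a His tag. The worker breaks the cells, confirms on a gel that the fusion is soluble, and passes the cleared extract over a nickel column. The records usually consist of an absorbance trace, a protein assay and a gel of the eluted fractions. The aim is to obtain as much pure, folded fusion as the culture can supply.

Solubility does not guarantee binding. Cationic fusions often escape in the flow-through and wash, leaving mostly host proteins to elute. Tag masking is one possible cause, and speed or nucleic acid removal may leave the loss untouched.

The remedy begins before centrifugation. Prepare lysate in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors. Add N-lauroylsarcosine (sarkosyl) to 0.2%, and mix gently for 15–18 hours at room temperature. Then centrifuge, filter, load, and wash with Tris and salt buffer. Elute with a gradient into that buffer containing 500 mM imidazole and 0.2% sarkosyl, and dialyze away the detergent. Capture and purity can rise greatly while the protein stays folded.

Support comes from only a few scaffolds, so keep an untreated portion of the first lysate. Compare unbound target by Western blot, and calculate each yield as eluted protein multiplied by fractional purity. Check activity, aggregation and clipping after dialysis. Proteins that already purify well may need no treatment, and those sensitive to detergent or proteases may not tolerate it.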